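Dear student,

A microbiologist would assume that an enzyme stripped of its catalytic serine cannot support growth. But E. coli needs so little biotin that a crippled enzyme in that pathway, when overproduced, can meet the whole demand.

Electrophysiologists are caught similarly when they replace chloride with bulky gluconate to abolish an anion current. Gluconate still trickles through, enough to distort the small currents under study. Both have rounded "much less" down to "none".

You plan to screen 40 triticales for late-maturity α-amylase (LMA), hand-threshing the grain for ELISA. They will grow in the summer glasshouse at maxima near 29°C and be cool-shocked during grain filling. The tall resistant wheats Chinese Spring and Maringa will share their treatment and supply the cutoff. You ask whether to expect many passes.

Those wheats are your crippled enzyme, and the shock may test them as overproduction does, though by a different route. If they respond, you will see more passes than the triticales deserve.

Tall wheats with 7B (LMA-1) resistance can express LMA after a summer shock. In wheat, warmth alone suppresses LMA in semi-dwarfs, but warmth before chilling can magnify it and upset rankings. Even there laboratories get mixed results, and for triticale it is only my suspicion.

So grow replicated controls and a few triticales both shocked and unshocked. Add susceptible wheats, and take Hartog and Janz as negatives, since they normally stay low after shock. In each run they should remain near their unshocked values, well below the shocked susceptibles. If not, repeat it. Use their shocked mean log optical density plus three standard deviations, and validate that cutoff for triticale before discarding anything.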